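One restored cysteine can make an inactive relative of the protease cathepsin B cut proteins again. Yet the revived enzyme can remain unlabelled by the standard probe for active cathepsins, possibly through altered binding or self-digestion. Anyone insisting on labelling would call it dead.

T cells given a new receptor chain can destroy tumour cells while barely multiplying in response to them, perhaps for want of extra stimulation. Anyone insisting on multiplication would call the chain useless. Each verdict rests on a sign that real activity need not produce.

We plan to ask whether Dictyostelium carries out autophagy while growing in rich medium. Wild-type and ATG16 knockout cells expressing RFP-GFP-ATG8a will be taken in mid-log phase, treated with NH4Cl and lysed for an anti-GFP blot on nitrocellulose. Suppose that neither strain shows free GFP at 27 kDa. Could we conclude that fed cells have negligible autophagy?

That conclusion would hang on one missing sign, and a sign with its own requirements can fail while the activity continues. Losing ATG8a matches the protein cutting or tumour killing. Splitting the fluorophores, like labelling or multiplying, is additional. We could therefore deny ongoing autophagy and miss the knockout's defect too.

With this reporter and treatment, autophagy can leave RFP-GFP in one 54 kDa piece and yield no detectable free GFP. Count that piece as the product, and do not dismiss it as an intermediate.

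1. Image the whole 20–100 kDa range.
2. Confirm that the 54 kDa band also binds anti-RFP.
3. Divide its background-subtracted anti-GFP signal by the sum of the 54 and 70 kDa signals.
4. Read a reproducibly higher fraction in wild type as evidence of autophagy, even with nothing at 27 kDa.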